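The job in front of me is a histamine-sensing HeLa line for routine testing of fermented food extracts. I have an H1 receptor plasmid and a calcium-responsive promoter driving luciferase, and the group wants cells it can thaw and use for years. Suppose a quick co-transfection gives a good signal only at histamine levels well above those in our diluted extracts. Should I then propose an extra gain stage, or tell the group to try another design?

I wouldn't have grounds for either yet. That result would describe cells with a transient receptor, and the group wants a stable line.

The case to remember is angiotensin II sensing through AT1R in HEK-293T cells. Co-transfecting receptor and reporter there leaves the half-maximal concentration, or EC50, upwards of a hundred times higher than in a selected pool with the receptor in its genome. The reporter doesn't even have to be integrated. I have a different receptor and host, and the gap isn't established for my combination, so I need to measure it.

First, I'll use the high-dose transient response for what it does show, which is that histamine can activate this reporter.

Second, I'll integrate the H1 receptor with Sleeping Beauty and select in antibiotic for ten days or so. I'll keep the survivors as a pool. With AT1R, almost all the EC50 improvement appears without cloning.

Third, I'll plate parental cells and the pool side by side. The parental cells get receptor and reporter plasmids. The pool gets the same amount of the same reporter, with empty vector to equalize total DNA. Medium and timing will match throughout.

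Fourth, I'll take both through a full histamine series, from baseline to plateau, and fit each EC50. I'll repeat this on separate days. A difference larger than the variation between runs would mean that delivery matters for my sensor too. Agreement would mean that the transient curve was a fair guide.

Fifth, I'll look at the pool's signal at the concentrations in our diluted extracts, since a curve's midpoint isn't its detection limit.

It is tempting to try a grid of plasmid ratios instead. That could change expression and fold induction, but I can't bank on it for sensitivity. I'll tell the group that the pool comes first and that my design recommendation will follow from its curve.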